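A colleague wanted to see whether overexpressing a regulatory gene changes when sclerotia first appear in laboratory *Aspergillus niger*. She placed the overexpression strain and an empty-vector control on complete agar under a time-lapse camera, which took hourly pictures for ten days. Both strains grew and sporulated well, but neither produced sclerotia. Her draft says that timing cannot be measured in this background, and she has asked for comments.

The control never formed a sclerotium, which is expected of this background on complete agar. Hourly pictures cannot time an event that the medium does not trigger. The trait can still be scored, but it needs its own plates.

She should spread 25–100 conidia per 9 cm plate on malt extract agar containing 1% (v/v) Triton X-100 and film at 30°C, with identical lighting for both strains. The base matters, because detergent added to complete or minimal agar fails to induce. She should also confirm that her construct is expressed on malt extract. Sclerotia should be visible around control colonies by about day 6, which she can verify under a stereomicroscope. Continuing to day 14 will help separate delay from absence.

Matching plates without Triton will show whether overexpression bypasses induction, and colony sizes on Triton will flag detergent sensitivity. Evidence for the method is qualitative, so she should estimate normal variation from her own control over about three runs. Any shift should be reported as a change in Triton-induced sclerotium formation.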